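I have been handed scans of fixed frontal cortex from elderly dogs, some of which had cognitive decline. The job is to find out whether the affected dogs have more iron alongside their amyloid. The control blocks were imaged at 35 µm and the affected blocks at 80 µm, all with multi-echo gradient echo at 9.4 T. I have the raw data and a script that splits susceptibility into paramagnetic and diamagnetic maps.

I cannot just compare means, because diagnosis tracks voxel size. In fixed amyloid-bearing mouse cortex, DECOMPOSE-QSM gives higher paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|) as voxels grow. I would have expected cancellation to shrink both, but the shift can imitate iron accumulation. The evidence is narrow, and dog plaques may behave differently, so I need to test this tissue with this script.

I will denoise the complex data, keep echoes around 3–15 ms, and crop the control k-space to 50, 65 and 80 µm without changing the field of view. Each version needs its own unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in millimeters. Averaging finished maps would miss reconstruction bias.

In matching regions free of vessels and artifacts, I will plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size. The groups get compared only at 80 µm. Controls may have fewer plaques, so their curves cannot correct the affected blocks. I will also request ferritin and amyloid stains before attributing anything to iron.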